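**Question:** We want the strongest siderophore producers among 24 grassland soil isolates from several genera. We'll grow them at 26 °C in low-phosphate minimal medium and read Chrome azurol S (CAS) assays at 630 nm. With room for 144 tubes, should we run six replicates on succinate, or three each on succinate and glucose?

**Best answer:** Your first option puts diverse strains through one treatment, which favours those it happens to fit. Chemists meet this when releasing lipid A from bacterial surface molecules: a standard acid treatment can leave one strain's material largely uncut, possibly because its sugars differ.

Your standard treatment would be succinate, and you could discard an excellent producer that prefers other food.

Take the second option, because either substrate alone can mislead. One *Rhodococcus* is nearly negative on succinate, and one *Pseudomonas* on glucose. Add benzoate if space opens up, and rank by best titer. Low phosphate can also reduce yield almost threefold, so test about 70 mM on a few strains. If it wins, use it, diluting supernatants and blank fivefold in water to limit CAS interference.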